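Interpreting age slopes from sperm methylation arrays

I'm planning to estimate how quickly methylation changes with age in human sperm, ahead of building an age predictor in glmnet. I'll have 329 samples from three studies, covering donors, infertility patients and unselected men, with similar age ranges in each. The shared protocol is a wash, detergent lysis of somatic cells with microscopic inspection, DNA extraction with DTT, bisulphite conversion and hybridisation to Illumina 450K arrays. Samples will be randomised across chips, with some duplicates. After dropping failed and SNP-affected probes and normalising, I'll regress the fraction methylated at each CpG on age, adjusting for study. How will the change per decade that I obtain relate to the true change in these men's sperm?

The fraction methylated averages over all the DNA in a sample, so it is worth considering whether surviving somatic cells could bend the slopes. After detergent lysis and microscopic inspection, few should remain. If they supplied roughly 2% of the DNA, they would shift a CpG's level by at most two percentage points and dilute its sperm slope by only about 2%. Creating a spurious trend would require the residue to change appreciably with age, which is unlikely after this cleanup. Any consistent difference between cohorts is absorbed by your study term.

Similar age ranges keep study separate from age, and randomisation does the same for chips. Random measurement noise in methylation widens the confidence intervals without flattening the slopes, because methylation is the outcome and age is accurately known.

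Your estimates should therefore track the true average change in these men's sperm closely, in both direction and approximate size, within sampling error and ordinary array accuracy. Multiply each yearly coefficient and its confidence limits by ten to report change per decade.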